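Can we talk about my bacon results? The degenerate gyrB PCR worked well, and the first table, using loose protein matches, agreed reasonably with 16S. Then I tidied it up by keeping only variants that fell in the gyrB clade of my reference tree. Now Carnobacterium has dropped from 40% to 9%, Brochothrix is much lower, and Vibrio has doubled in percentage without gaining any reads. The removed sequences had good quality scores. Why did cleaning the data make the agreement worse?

Most likely you removed real parE reads that belong in your counts. Degenerate gyrB primers also amplify this paralogue, and in Firmicutes such as Carnobacterium and Brochothrix it can supply most of the reads. Loose protein matching credited them to the right organisms, whereas your tree filter discarded them. Quality scores only tell you that the bases were read accurately.

Vibrio yields only gyrB, so it lost nothing and rose because the denominator shrank. Its doubling implies that you removed about half of all reads, including nearly 90% of the Carnobacterium ones.

The other possibility is that true gyrB variants were misplaced because the fragments are short or the tree lacks close relatives. You can settle this without more sequencing:

1. Compare the most abundant removed variants with both gyrB and parE from genomes of your bacon species. Check reference identities by gene neighbourhood, since annotations get swapped: gyrB usually lies beside gyrA near the origin, and parE beside parC.

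2. If they match parE, add it to your database and assign both genes to species at the nucleotide level. If they match gyrB, add closer references, check the alignment and reading frame, and repeat the placement. Keep excluding chimeras and unrelated products.

3. Rebuild the table by summing each species' gyrB and parE reads and dividing by all gyrB and parE reads in the sample. Don't halve the counts for species yielding both, since their gyrB often amplifies poorly and parE largely makes up the shortfall. Record the genes separately too. A species' parE share should be fairly steady across samples, so check big swings for low counts or misassignment.

4. Compare again with 16S at genus level, allowing for rRNA copy number, which is especially high in Vibrio. The first table's agreement is encouraging, but 16S has its own biases.

Summed counts are still semiquantitative, and Brochothrix may stay low. For the next run, include a DNA mock with known amounts of Carnobacterium, Brochothrix and Vibrio, which will test the summing with your primers and give you correction factors. If recovery stays erratic, use 16S for genus proportions and gyrB and parE to identify the species within them, or qPCR for the main spoilers. Meanwhile, don't report the 9% as Carnobacterium's abundance.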